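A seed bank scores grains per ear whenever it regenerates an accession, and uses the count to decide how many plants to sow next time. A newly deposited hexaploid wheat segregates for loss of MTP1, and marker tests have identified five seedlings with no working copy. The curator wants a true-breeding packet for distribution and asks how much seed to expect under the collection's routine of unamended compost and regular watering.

The expected count follows from what each grain requires.

1. A selfed grain needs both viable pollen and a working carpel.
2. Both depend on stem nodes holding back surplus zinc, which requires MTP1. Without it, ordinary compost roughly triples floral zinc and can sterilise both sexes completely.
3. The harvest equals plants × ears per plant × grains per ear. With the last term at zero, sowing more achieves nothing. Donor pollen cannot repair the carpels either.
4. Halving soil zinc restores height but leaves selfed seed at zero, so the cut must be drastic and include zinc clinging to the roots.

The curator should therefore rinse the seedlings' roots bare, replant in 1:1 sand and perlite by volume, and supply full nutrients with just 0.005 µM ZnSO₄ three times weekly until ripening. Counts should then approach those of wild-type siblings grown the same way.

Support comes from a single cultivar, and the effect of zinc has not been separated from that of the medium. Compare seed set with those siblings before promising any packets.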